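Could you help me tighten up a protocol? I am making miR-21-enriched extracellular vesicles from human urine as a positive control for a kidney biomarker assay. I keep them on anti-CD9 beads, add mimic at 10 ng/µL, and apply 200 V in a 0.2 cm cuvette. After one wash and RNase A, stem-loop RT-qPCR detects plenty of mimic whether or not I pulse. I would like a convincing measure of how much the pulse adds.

Most people would reach for more RNase or more washes, but the former makes little difference and the latter strips away vesicles. Your mimic is probably bound to the beads, where it is partly protected. I would prevent that binding instead.

First, and most importantly, put your washed vesicle-beads in half the electroporation buffer with 25 µg/mL poly(A) carrier RNA. After 5 minutes at room temperature, add the remaining buffer and then your mimic. Prepare unpulsed tubes with and without carrier to see whether background drops, since this is unproven for urinary vesicles.

Next, compare 0, 200 and 600 V on blocked material. Your present setting gives only 1 kV/cm, and 3 kV/cm may load better. Keep pulses brief and rule out arcing with plain buffer. Transfer straight into 5 mM EDTA, allow 45 minutes on ice, and clean up all tubes identically.

Finally, calculate E^(unpulsed Ct − pulsed Ct), where E is amplification per cycle, and divide the mimic's value by your reference RNA's. Before calling the mimic encapsulated, confirm that nuclease destroys it when detergent is present.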